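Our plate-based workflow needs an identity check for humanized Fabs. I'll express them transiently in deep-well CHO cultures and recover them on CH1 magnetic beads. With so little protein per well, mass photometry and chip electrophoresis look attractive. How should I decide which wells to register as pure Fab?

Both instruments report approximate size, and I need to know the pairing. Some humanized Fd (VH-CH1) chains are secreted from these cultures as disulfide-linked homodimers even with light chain co-transfected. My beads would collect them, and at roughly 50 kDa they could pass as Fab on either instrument. I'll reserve some of each eluate for non-reduced intact LC-MS and compare it with that clone's calculated Fd–light and Fd–Fd masses. Any Fd–Fd peak flags the well. I'll register those showing Fd–light alone as Fab with no detectable homodimer.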